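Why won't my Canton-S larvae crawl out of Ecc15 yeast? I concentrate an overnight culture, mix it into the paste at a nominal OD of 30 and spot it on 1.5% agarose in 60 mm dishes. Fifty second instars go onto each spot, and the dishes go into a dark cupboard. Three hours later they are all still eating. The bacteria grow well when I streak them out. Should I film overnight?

Swap the agarose for LB agar before filming any longer. Your cells are alive but in stationary phase, and they seem to repel larvae only after fresh nutrients restart their metabolism. Yeast paste cannot do that job alone, so what lies under it matters.

Give the spot half an hour on LB at room temperature, then add the larvae, keeping an agarose dish for comparison. At your dose, expect departures from the LB patch within minutes and most larvae gone by 2.5 hours. A clean yeast spot on LB should retain them.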